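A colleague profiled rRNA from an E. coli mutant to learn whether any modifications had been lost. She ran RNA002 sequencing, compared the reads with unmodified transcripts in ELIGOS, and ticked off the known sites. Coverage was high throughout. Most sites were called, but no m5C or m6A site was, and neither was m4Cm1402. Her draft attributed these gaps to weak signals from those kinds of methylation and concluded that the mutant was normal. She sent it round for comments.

The conclusion needs revising, because it excuses whole chemical classes when detectability belongs to individual sites. Wild type normally gives no call at the three m5C positions, m4Cm1402 or 23S m6A1618. Those five should be described as undetermined. However, 23S m6A2030 is normally called, so its absence suggests reduced methylation by RlmJ. Grouping the two m6A sites together has buried the one informative gap.

Not every laboratory finds the same pattern, so she should treat it as provisional and check it by putting the parent through an identical analysis. She should also search about five nucleotides on each side of A2030 for a displaced signal.

If the parent has a call and the mutant still has none, she should compare their error rates with the transcript's. A fall to the transcript's level supports loss, a partial fall suggests partial modification, and no fall points to a cutoff effect. A real fall warrants sequencing rlmJ and its promoter, followed by a site-specific test such as SELECT, preferably with knockout and complemented controls.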